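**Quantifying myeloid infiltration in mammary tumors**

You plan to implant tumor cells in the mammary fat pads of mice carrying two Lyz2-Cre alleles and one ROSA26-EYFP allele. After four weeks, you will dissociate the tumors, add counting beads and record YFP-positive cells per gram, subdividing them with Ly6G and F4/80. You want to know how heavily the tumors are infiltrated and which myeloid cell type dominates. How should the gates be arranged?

The YFP gate comes before the lineage markers, so any unlabeled myeloid cell disappears from the count. In at least one orthotopic mammary model, that means about half of tumor monocytes and macrophages. With a stabilized β-catenin allele also present, it means about four in five tumor neutrophils. The lung gives little warning, because its neutrophils are better labeled and its alveolar macrophages are almost all positive. Such uneven losses distort both the total and the proportions.

**Fix:** Gate live, single CD45+ cells and define each population with antibodies, using CD11b+Ly6G+ for neutrophils. That gate can include granulocytic myeloid-derived suppressor cells. Convert these counts to cells per gram with your beads and tumor weights.

**Check:** Labeling varies from lab to lab, so measure yours in about three mice per genotype at four weeks. Set each population's YFP threshold in each tissue with a Cre-negative tumor-bearing mouse. Use alveolar macrophages from identically processed lung as the positive control.

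Report infiltration from the antibody gates, and list the percentage labeled in a separate column.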